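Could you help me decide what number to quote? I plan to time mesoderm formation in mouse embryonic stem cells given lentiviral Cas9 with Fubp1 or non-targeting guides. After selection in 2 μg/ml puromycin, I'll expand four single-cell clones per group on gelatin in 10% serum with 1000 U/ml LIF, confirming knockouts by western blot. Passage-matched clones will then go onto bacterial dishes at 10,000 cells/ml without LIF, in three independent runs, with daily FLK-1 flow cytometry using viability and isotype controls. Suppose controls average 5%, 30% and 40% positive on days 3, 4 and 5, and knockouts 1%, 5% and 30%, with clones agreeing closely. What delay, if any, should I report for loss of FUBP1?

A delay is the horizontal distance between two time courses, so the useful comparison is when each group reaches the same FLK-1 level. Controls reach 5% on day 3 and knockouts on day 4. Controls reach 30% on day 4 and knockouts on day 5. Both levels give a shift of one day.

One concern is that the clones could have started from different states, having drifted towards differentiation during editing, selection and expansion. To explain this result, the controls would need a consistent head start of about a day, or the knockouts an equivalent setback. Both groups undergo the same transduction, selection and cloning, are matched for passage, and are kept in serum with ample LIF. Random drift should therefore scatter the clones within each group, whereas four clones per group agree closely. A reproducible starting difference caused by FUBP1 loss remains possible, but it would still be an effect of the knockout, and nothing here suggests one. Day 0 Oct4 or Nanog staining would help locate when the defect arises without altering the measured lag.

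A second concern is that the knockouts might be heading for a lower maximum. Their rise from 5% to 30% in one day matches the controls' rise exactly, which fits a shifted curve much better than a flattened one. Days 6 and 7 would be needed to establish whether they eventually reach 40%.

The number to report is a delay of about one day in the appearance of FLK-1-positive mesoderm, measured from LIF withdrawal at the 5% and 30% levels. Daily sampling supports "approximately 24 hours" but no finer precision, and complete catch-up should not be claimed from these time points.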